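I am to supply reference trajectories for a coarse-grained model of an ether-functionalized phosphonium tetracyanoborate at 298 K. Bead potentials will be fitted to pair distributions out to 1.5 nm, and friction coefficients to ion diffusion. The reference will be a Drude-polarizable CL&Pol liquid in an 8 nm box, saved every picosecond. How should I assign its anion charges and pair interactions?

Periodic images would normally be the first worry, but the box is over five times my longest fitted distance.

The weaker link is deciding how much charge belongs to atoms that others surround. Their contributions are hard to tell apart in an external potential, so a good fit needn't mean good individual values. Inducible dipoles may then build on whatever is wrong locally.

For me, that means the boron and carbon charges acting on nearby Drudes. The mechanism is unconfirmed, but CHELPG charges do make these polarizable anions aggregate and cut diffusion by a factor of about four to seven, however respectable the nonpolarizable version seems. My beads would inherit a false attraction and sluggish dynamics, while appearing to match their reference perfectly.

I'll take atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized anion's density, equalize equivalent atoms, and fix the sum at −1 before generating Drudes. Lennard-Jones scaling will touch cation–anion well depths alone, since including like-ion pairs lowers the density and makes diffusion ten to twenty times too fast. I'll release the trajectories only when density and diffusion agree with experiment and the anion–anion distribution shows no extra close contacts over a fixed-charge run.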